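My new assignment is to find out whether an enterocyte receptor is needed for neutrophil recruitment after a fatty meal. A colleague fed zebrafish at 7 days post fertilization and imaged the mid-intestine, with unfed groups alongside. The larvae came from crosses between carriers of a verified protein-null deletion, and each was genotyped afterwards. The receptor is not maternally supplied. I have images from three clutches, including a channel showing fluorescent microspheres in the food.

My first question is whether the receptor was really missing at mealtime. With week-old larvae, that is doubtful when the experiment relies on morpholino injected into eggs, because its effect has mostly gone. In that situation I would soak them in 20 µM oligo from day six through the meal, accepting partial knockdown in the pinocytic mid-intestine.

These fish carry an inherited null allele, however. A deletion does not wear off, and soaking would have nothing left to suppress in homozygotes. The normal sibling comparison will do.

I will count neutrophils in a fixed anatomical region with genotypes hidden, then model the counts using genotype, feeding and their interaction, with clutch as a blocking factor. The interaction tells me whether mutants respond differently to the meal, and I will report it with its confidence interval. I will also compare microsphere signals in case mutants simply ate less. A weaker response with normal intake would support a requirement for the receptor, although a whole-animal deletion cannot alone identify the responsible tissue.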